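You might take fewer CD11b-bright cells to mean fewer microglia, the brain's immune cells. Yet when they develop without the actin regulator Arp2/3, some lose much of this surface marker, for unknown reasons, and risk being discarded during sorting.

Similarly, after vaccination against a self antigen, receptor-binding probes can find fewer specific T cells in tumours than a cytokine test does, probably because impaired cells grip the probe poorly. The shared pattern is that altered cells escape recognition.

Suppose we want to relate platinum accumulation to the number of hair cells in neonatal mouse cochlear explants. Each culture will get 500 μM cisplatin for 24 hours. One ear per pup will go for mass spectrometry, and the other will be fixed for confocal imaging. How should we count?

We need a census of treated cells, and treatment can remove whatever identifies them. The customary hair cell marker, MYO7A, occupies the position of CD11b or the probe's receptor. If it fades, our denominator shrinks and platinum per cell is inflated.

It does fade. At this dose and duration, MYO7A is barely detectable in intact hair cells, probably because protein synthesis is inhibited. A drug-free day restores it almost fully. So stain with phalloidin and a nuclear dye, and image from the bundles down through the supporting cells. Count each bundle or cuticular plate over an intact nucleus, per 100 μm of matched regions, without requiring MYO7A.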